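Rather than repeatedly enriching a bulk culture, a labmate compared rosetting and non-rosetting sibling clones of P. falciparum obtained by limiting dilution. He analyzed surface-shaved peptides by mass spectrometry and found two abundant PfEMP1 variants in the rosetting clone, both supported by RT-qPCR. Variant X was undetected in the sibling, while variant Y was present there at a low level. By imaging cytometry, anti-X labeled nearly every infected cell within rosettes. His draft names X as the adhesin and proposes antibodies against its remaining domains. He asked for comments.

Test X and Y for function side by side before naming either. Picking a rosetting clone captures everything its cells display, just as bulk selection does. If they display two variants, a passenger can be unique to that clone and label every rosette. Mass spectrometry and imaging establish presence, which leaves the binding question open. A little Y in the sibling is entirely compatible with Y being the adhesin.

1. Retain both variants and any other that is abundant and enriched.
2. Annotate their head structures for ranking only. DBLα1.5, 1.6 or 1.8 followed by CIDRβ, γ or δ favors rosetting. DBLα2-CIDRα1.1 suggests EPCR binding, but some variants with CIDRα1 domains also rosette.
3. Make both NTS-DBLα domains now. Make each adjacent CIDR separately as a comparator and second immunogen, and defer the remaining domains.
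4. Incubate each protein with uninfected erythrocytes, starting at 100 µg/ml for an hour on ice. Measure binding by flow cytometry, including known rosetting and non-rosetting NTS-DBLα controls.
5. Raise IgG against each NTS-DBLα. Compare rosette disruption at 0.1–100 µg/ml for an hour at 37°C, alongside IgG against an irrelevant variant.
6. Stain both clones with every antibody. If two antibodies label fractions p and q, at least p + q − 1 of the cells react with both. Separate co-display from cross-reactivity using the CIDR antibodies, cross-adsorption and two-color imaging.

Assign the adhesin when staining, binding and disruption agree. Antibodies against a true binding domain occasionally fail to block, so failed disruption alone is not decisive. Failure in both functional assays points to a passenger. If neither candidate binds, check folding and extend to other domains. Rosetting that survives 5 µg/ml trypsin for five minutes suggests another adhesin family.

Most parasites express one variant. Co-display rests on very few cultured lines and may reflect culture adaptation, so he should claim it only if step 6 supports it. Testing Y now is still much cheaper than a second immunization campaign.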